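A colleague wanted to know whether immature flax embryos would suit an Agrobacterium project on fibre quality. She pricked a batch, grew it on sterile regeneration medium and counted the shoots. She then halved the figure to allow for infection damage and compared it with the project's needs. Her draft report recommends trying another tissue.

The recommendation is premature, because halving assumes that inoculation must do harm. In immature camelina embryos, it can more than double shoot numbers after pricking while having no apparent effect alone. That evidence is limited, and flax may well respond with a loss, so she should measure the response herself. She should prick and inoculate at least three dishes of 20 embryos, alongside untreated, single-treatment and pricked mock controls, all with Timentin and without selection. Her decision should rest on shoots per starting embryo in the combined treatment.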